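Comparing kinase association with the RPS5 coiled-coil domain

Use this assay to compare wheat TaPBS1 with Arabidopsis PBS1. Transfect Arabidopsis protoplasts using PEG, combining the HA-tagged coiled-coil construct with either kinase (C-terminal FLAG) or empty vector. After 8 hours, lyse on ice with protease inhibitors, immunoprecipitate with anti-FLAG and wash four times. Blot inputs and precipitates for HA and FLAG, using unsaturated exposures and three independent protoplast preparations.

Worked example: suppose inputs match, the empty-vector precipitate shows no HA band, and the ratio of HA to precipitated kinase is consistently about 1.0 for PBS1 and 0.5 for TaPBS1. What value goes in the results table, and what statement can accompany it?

Both kinases carry the same C-terminal FLAG tag, and the HA signal is divided by the amount of kinase precipitated. The clean empty-vector lane shows that the coiled-coil domain does not stick detectably to the beads or antibody, but that lane contains no FLAG fusion protein. Could the domain be binding the tag itself?

For that to explain the result, an eight-residue peptide would have to hold the coiled-coil domain through four washes while also serving as the antibody's attachment point. This is unlikely, since a tag occupied by antibody is largely covered. Tag binding would also predict about the same HA recovery per FLAG-tagged molecule for both kinases, whereas the ratios consistently differ twofold. Any small contribution shared by both would bring the ratios closer together. Association with PBS1 is also what is expected of this domain, because RPS5 guards that kinase. The tag therefore gives no reason to alter the reading.

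Calculate relative association by dividing the TaPBS1 ratio by the PBS1 ratio within each protoplast preparation, then average the three values. Here, 0.5 divided by 1.0 gives 0.5. Matched inputs, unsaturated exposures and normalization to precipitated kinase make this a fair comparison.

In the results table, enter **0.5 for TaPBS1, relative to PBS1 set at 1.0**, with the standard deviation and n = 3. Record the empty-vector control as "not detected". The value describes recovery under these lysis and wash conditions and is not a binding constant.

The accompanying statement can read: "Both wheat TaPBS1 and Arabidopsis PBS1 associated with the RPS5 coiled-coil domain in Arabidopsis protoplasts. Per unit of precipitated kinase, TaPBS1 recovered about half as much coiled-coil protein as PBS1 across three independent preparations."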